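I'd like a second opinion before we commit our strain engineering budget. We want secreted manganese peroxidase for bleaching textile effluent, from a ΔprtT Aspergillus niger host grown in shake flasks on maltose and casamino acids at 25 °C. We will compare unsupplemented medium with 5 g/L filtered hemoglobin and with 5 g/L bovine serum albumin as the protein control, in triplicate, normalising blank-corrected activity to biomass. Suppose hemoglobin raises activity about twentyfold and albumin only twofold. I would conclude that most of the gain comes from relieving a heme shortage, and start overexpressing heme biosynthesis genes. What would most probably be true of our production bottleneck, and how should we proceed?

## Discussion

What has to be true for your investment to pay? Hemoglobin must act through its heme. That heme must relieve a shortage inside the cell. Extra biosynthetic enzymes must then deliver the same benefit.

Could hemoglobin itself give the signal? It has some peroxidase activity, but matched blanks should largely handle that. Could it just feed growth? Casamino acids and biomass normalisation make that a poor explanation for twentyfold.

Does albumin rule out a protein effect? Only if it behaves like globin in this culture. I see no reason to assume so. Albumin is compact and held by many disulfides. Hemoglobin has none, and it readily unfolds and loses heme as the medium acidifies, which A. niger cultures tend to do. It is also an excellent substrate for acid proteases. It could therefore be a much better decoy, sparing your peroxidase. Its digestion products could also affect secretion differently.

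Does deleting prtT remove that possibility? It lowers several major secreted proteases, but leaves residual activity. Albumin's twofold gain hints that protein still helps in this host. Your comparison changes both the heme and the protein, so it cannot divide the credit between them.

Even if heme contributes, would overexpression reproduce it? Not reliably. The pathway is tightly regulated, and pushing it can accumulate porphyrins without delivering more heme to secreted enzyme.

I think the bottleneck is probably mixed, with much of the gain coming from the globin, plausibly through protection of secreted enzyme. Heme may supply a smaller share, though results on protein versus heme differ between labs. I hold that mechanism with modest confidence, but I am sure this design cannot show that heme explains most of the gain. Hold the budget and run one more flask comparison, with heme-free globin, matched hemin, and both together, alongside hemoglobin. If globin recovers much of the activity, work on proteolysis and stability. Fund heme genes only if hemin accounts for most of the gain.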